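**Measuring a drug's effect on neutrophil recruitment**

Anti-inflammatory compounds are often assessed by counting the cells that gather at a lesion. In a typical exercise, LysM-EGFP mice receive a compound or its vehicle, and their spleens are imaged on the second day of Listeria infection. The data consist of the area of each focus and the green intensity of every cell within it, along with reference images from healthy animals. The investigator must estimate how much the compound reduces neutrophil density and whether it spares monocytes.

The estimate is only as good as the identification of the cells. Healthy spleens suggest an easy rule, because their neutrophils are severalfold brighter than their monocytes. Once Listeria infection is established, however, expect the two distributions to lie almost on top of each other. A fall in bright cells could then reflect the loss of either type, and monocytes replacing neutrophils could conceal a real drug effect.

Validate the readout before calculating any densities.

1. Prepare reporter spleens for flow cytometry from uninfected mice and from both infected groups, using the dose and harvest time of the imaging experiment. Hold the instrument settings constant.

2. Assign identity by antibodies alone. Select CD11b-positive cells, then separate Ly6G-positive, Ly6C-intermediate neutrophils from Ly6G-negative, Ly6C-high inflammatory monocytes.

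3. Calculate each animal's ratio of neutrophil to monocyte median EGFP. A value near one means that the resting gap has closed.

4. Calculate the overlap as Σ min(nᵢ, mᵢ), where nᵢ and mᵢ are the fractions of neutrophils and monocytes in the same intensity bin. For equally abundant types, the minimum classification error is half the overlap, so nearly complete overlap makes brightness little better than a coin toss.

5. Verify that EGFP separates the uninfected populations and that surface staining separates the infected ones. When both hold, poor gating is an unlikely explanation for merged peaks.

6. Compare each type with its uninfected level. Monocyte brightening inflates the apparent neutrophil density, whereas neutrophil dimming lowers it.

Where overlap is substantial, the images support only a drug effect on total myelomonocytic cells per unit area. Claiming that the compound reduces neutrophils and spares monocytes requires an additional label, such as Ly6G staining at the foci.

Support for this convergence is limited and qualitative, so its timing and extent must be measured locally. Repeat the validation for any other organ, infection or reporter.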